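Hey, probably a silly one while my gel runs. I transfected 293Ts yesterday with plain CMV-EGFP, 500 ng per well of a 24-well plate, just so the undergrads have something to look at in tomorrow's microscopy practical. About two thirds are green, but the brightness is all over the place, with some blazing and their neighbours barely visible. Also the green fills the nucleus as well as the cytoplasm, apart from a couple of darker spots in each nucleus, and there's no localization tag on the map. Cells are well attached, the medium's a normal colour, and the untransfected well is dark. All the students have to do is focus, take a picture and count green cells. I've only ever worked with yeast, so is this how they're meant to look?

Yes, that's just how they're meant to look, and two thirds green after a day is a good transfection.

1. The brightness varies because each cell gets a very different number of plasmids into its nucleus. Think of 2-micron copy number variation in yeast, only wider.
2. The nuclei are green because EGFP, at about 27 kDa, is small enough to diffuse through nuclear pores without a tag.
3. The darker spots are nucleoli, which are dense enough to partly exclude it.

They'll probably be brighter tomorrow, so just leave them in the incubator. Before the class, choose an exposure that shows the dim cells while the untransfected well still looks dark, and have everyone use it so their counts are comparable. The brightest cells will saturate, which is fine for counting. If you want a percentage, have the students take a phase or brightfield picture of the same field for the total.

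If you change the medium, pipette gently down the side of the well, because 293Ts lift off very easily.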